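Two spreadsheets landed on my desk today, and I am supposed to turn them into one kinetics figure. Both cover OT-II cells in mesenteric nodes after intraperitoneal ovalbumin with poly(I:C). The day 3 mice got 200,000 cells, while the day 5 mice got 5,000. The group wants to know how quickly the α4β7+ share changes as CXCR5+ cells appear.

Joining these points would exaggerate any decline. A heavy input lifts the early α4β7+ share, however plausible suppression through crowding sounds, and that lift is lost by day 5. I wouldn't expect dose to shift CXCR5+ frequency or relative egress detectably.

I need matched immunizations at 5,000, 50,000 and 200,000 cells, with nodes from both days. Within each day, I'll compute high minus low percentages and their confidence intervals to isolate the dose effect. Then I'll draw the curve from 5,000-cell recipients, provided their event counts suffice.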